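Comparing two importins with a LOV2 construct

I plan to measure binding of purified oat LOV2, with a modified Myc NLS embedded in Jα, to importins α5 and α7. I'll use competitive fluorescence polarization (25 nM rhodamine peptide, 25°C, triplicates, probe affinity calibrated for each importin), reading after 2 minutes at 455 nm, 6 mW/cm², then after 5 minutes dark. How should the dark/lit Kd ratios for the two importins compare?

In darkness, the folded Jα helix hides the NLS, and blue light favours its release. Each apparent Kd is therefore approximately that importin's Kd for the exposed NLS divided by the fraction exposed. Taking the dark/lit ratio cancels the intrinsic affinity, leaving a property of the switch.

Is five minutes enough for recovery? Oat LOV2 normally reverts with a half-life of roughly a minute or less, leaving at most a few percent lit, and both assays share that residue.

The two ratios should therefore be about equal and greater than one, even if α5 and α7 bind with quite different absolute affinities.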